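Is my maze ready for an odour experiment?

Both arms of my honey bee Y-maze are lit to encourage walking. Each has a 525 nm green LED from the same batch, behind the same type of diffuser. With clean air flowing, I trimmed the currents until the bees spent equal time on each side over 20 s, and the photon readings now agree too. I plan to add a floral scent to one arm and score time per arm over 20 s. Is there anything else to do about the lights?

A hasty verdict that equal time must conceal unequal first choices would be wrong here, and would cost you a needless recalibration.

That trouble arises when one light holds animals longer than the other, as UV tends to do against green in confined bees. Time is roughly the fraction entering multiplied by the mean stay, so balancing it pushes you to dim the light with longer stays until it is entered less often. Your arms have the same spectrum, diffuser and photon output. Neither light offers a reason to stay longer, so there is no such difference for your adjustment to have cancelled.

Keep the settings and go ahead. For each bee, calculate (time in scent − time in clean air)/(time in both arms) over your 20 s window. Report the mean and its confidence interval, and compare it with zero. As in any olfactometer work, alternate the scented side, keep the airflows equal, clean the maze between bees and include some clean-air runs to catch drift.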